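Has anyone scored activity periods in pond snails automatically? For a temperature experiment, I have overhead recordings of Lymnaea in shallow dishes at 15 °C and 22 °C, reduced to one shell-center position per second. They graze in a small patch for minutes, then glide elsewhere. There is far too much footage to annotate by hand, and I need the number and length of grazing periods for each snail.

**Accepted answer:** Use a hidden Markov model, but change the usual Gaussian emissions to Student's t with ν = 5. A shell swing can produce a reading far from both states. A Gaussian treats that as near proof of whichever state is less distant, so one grazing period becomes two. Taking logs does not reliably cure this, whereas heavy tails make the reading weak evidence.

Also hold the covariance equal across states and the switch probability at Δt/τ during fitting. Begin with τ = 86,400 s, which sets an evidence threshold and still allows bouts of minutes. Run forward-backward and update the weighted moments until they settle, then free the covariances and transitions for a single pass.

For inputs, take asinh(value/noise) of speed and acceleration, measuring noise on a motionless shell. A grazing snail's heading is mostly jitter, so just record whether v₁·v₂ < 0 for successive velocities. On those reversal frames, compute acceleration from |v₂+v₁| instead of |v₂−v₁|.

I can't vouch for snails specifically. Check that time-shuffled data barely switch, and report how your counts change with τ.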